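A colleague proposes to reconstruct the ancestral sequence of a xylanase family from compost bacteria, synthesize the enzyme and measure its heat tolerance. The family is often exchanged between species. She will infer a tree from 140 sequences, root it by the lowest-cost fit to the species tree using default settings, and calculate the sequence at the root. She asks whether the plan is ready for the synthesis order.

The rooting needs revision, because it determines which ancestor she makes. Heavy transfer moves parsimonious reconciliation roots toward the tips, so her enzyme could represent a recent offshoot.

Any reconciliation rooting should use loss/duplication/transfer costs of 1/2/5 instead of 1/2/3. Penalizing transfer more improves roots in simulated prokaryotic families, however common it is, but leaves much of the skew. Her reconstructed tree calls for minimal ancestor deviation (MAD) even at moderate transfer. MAD selects the root that best fits a clock, so it suffers when lineage rates differ. She should reroot with MAD, calculate the ancestor there, and order that sequence.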